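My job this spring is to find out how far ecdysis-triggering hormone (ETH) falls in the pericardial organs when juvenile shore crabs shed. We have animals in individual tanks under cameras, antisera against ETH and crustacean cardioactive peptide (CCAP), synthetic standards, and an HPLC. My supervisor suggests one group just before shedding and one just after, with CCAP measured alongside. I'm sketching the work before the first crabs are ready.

The arithmetic would be 1 − (after / before), but that assumes I get the same anatomy out each time. I'll be dissecting nearly transparent, very fragile tissue, and the ETH is packed onto the anterior and posterior bars by the branchiocardiac veins. If I come away with mostly ventral trunk, I could recover about a twentieth of the hormone and mistake that for 95% depletion. CCAP would look fine because it is everywhere in the organ.

First, I'll stain whole mounts with both antisera to learn the landmarks. I can trust a reference only if it occupies the regions ETH does, and I don't expect CCAP to qualify.

Second, and above all, every organ gets its bars checked under the microscope before extraction. That check alone decides inclusion. I'll log how many fail at each stage and express everything per single organ.

Third, I'll use intermolt crabs to compare whole organs with ones I trim on purpose. If my scissors can match the stage difference, unscored organs prove nothing about depletion.

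Fourth comes the real comparison, using intact organs from immediately either side of shedding. I'll stain a separate set to look for terminals that remain but have emptied. Nobody has settled whether the stores fall, so I shouldn't assume it.

Fifth, I'll look for release in hemolymph, using the cameras to stage the samples tightly. The rise comes during active ecdysis, tops out near 2 nM shortly before the crab is free, and is gone within two hours. I'll check HPLC co-elution with synthetic ETH so that I don't count nonspecific signal.

Sixth, I'll multiply titer by hemolymph volume. At 2 nM, each milliliter holds 2 pmol. With clearance ignored, that tells me only whether the stores are sufficient.

If I can't verify the bars, my report will contain recovered amounts and a warning about stage-dependent loss, with no percentage.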